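An assay undercounts an activity whenever its visible result requires more than that activity alone. Guide RNAs intended for paired Cas9 nickases, which each cut one DNA strand, are often screened singly with an enzyme that cuts both. Useful guides get rejected, possibly because the screen depends on a second cutting domain that the nickases never use.

Likewise, bacteria that cleave the polymer levan are sought by the clear zones they make in agar. Some active clones make cloudy zones and are passed over, probably because clearing requires more extensive digestion. Both screens appear to ask too much of their candidates.

**Worked case.**

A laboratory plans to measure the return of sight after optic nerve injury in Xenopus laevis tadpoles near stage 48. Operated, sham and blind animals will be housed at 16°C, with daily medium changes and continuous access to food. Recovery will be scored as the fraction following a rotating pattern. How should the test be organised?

Following calls for locomotion on top of vision, so it too can miss true positives. A sighted but resting tadpole is the counterpart of the rejected guide or cloudy colony. Experience suggests that satiety encourages such resting, and successful regeneration could therefore be recorded as failure.

The two screens are repaired by changing the test or its scoring. Here the preparation changes. Move all three groups to clean medium and withhold food for about 24 hours, in contrast to the feeding needed for avoidance training. Confirm beforehand that operated animals tolerate this and mostly swim. Test without food, score at 15 minutes, reverse the rotation for another 15, and average the two following fractions. Resume meals immediately.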